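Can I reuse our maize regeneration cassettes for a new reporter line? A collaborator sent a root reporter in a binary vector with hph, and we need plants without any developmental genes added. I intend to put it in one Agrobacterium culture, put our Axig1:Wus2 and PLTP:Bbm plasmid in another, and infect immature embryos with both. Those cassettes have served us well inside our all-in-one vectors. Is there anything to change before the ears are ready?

**Best answer:** Yes, swap the promoter on Wus2. Get a plasmid with PLTP:Wus2 and PLTP:Bbm, because having PLTP on Bbm alone does not seem to be enough.

Your all-in-one vectors only asked Wus2 to work inside the cell expressing it. Now you want plants from cells that never received it, so nearby cells have to supply the protein. Axig1 is weak, and in that role it may leave you with no reporter plants at all. The direct evidence against it is limited and comes from sorghum, though maize work also favours strong Wus2 expression.

Set both cultures to OD550 0.7 and start with a 9:1 mix of reporter to morphogene. Infect some embryos with each culture alone as controls. Select for hph, test the regenerants by PCR for reporter, marker and morphogenes, and discard escapes and morphogene carriers.

Try a small batch first to learn your own yield. If delivery looks good but resistant shoots never come, look at Wus2 expression before you dissect more ears.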